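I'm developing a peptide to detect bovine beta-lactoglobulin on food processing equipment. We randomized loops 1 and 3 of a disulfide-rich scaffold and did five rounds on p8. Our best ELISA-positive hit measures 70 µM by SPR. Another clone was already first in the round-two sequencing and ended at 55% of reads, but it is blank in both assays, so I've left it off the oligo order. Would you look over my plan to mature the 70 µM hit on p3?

Keeping only assay-positive clones is customary, but at these affinities it can eliminate the parent with the most potential. Multivalent panning can enrich interactions too faint for ELISA or SPR. Put the abundant clone back on your order as an unconfirmed second parent, and postpone p3, where either parent could be lost.

First find a phage dose that gives a usable signal and see whether your 70 µM peptide inhibits it. That would suggest a shared site, though failure wouldn't exclude binding elsewhere.

Also make a pool of single-position NNK mutants covering everything except the cysteines. Sequence it before and after two rounds, with and without lactoglobulin. Target-dependent preferences outside loops 1 and 3 point to contacts you could develop. If omitting the protein changes neither recovery nor preferences, let the clone go. Experience with such rescues is sparse, and it could still be a fast grower.

Otherwise, hold loops 1 and 3 constant and fully randomize each remaining loop in separate p8 libraries. Take about ten improved clones to p3, mature those exceeding twice ELISA background, and confirm folded descendants by SPR.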